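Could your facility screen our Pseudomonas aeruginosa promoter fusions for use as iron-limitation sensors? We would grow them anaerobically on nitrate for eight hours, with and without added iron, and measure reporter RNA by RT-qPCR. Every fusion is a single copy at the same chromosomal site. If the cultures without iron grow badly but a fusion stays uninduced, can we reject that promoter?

Copy-number variation often confounds such screens, but your shared insertion site deals with it. The weak point is that the test condition may incapacitate the host. A living sensor can report a shortage only while it has enough resources to operate.

Your hosts need abundant iron for nitrate respiration, and without it they are probably too compromised to activate even a good promoter. You could discard your best candidates. Omission can leave such cells barely dividing and low in iron, yet with native PrrF and pvdS near baseline, so bad growth does not validate a negative.

We suggest medium with 5 µM Fe(II) and 1 mM calcium, plus either buffer or 10 µM calprotectin. This Fe(II)-binding protein can strongly induce both native genes in growing cells. The evidence from different labs is uneven, so first compare it with omission in your host. Reject a fusion only if it stays flat in a culture that is multiplying and inducing its own PrrF.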